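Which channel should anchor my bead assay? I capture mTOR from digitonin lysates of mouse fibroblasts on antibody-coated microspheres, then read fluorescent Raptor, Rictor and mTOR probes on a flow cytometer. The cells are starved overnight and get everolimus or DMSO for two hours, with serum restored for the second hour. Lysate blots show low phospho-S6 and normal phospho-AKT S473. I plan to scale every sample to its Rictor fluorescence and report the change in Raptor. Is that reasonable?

Your fluorescence comes from partners that stay attached to mTOR through lysis and washing. Phospho-AKT comes from the balance of kinase activity, phosphatases and feedback in the cell. Either can change without the other. Two hours of everolimus can lower recovered Rictor as well as Raptor while S473 holds steady, so expect both channels to fall below DMSO. Scaling to Rictor would erase its own decline and understate Raptor's.

Instead, subtract background, divide each partner by captured mTOR, and divide that ratio by the matching DMSO ratio. Use about four or more matched biological replicates, with phospho-blots from the same lysates. Add a starved sample, because serum itself raises Rictor recovery and the drug might simply block that rise. Confirm any decrease by IP and denaturing Western, since a masked epitope looks like a missing protein on beads.

Describe a confirmed drop as reduced recoverable association. It does not prove that complexes separated before lysis. The detailed evidence comes from one cell line and detergent, so measure the size in yours.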